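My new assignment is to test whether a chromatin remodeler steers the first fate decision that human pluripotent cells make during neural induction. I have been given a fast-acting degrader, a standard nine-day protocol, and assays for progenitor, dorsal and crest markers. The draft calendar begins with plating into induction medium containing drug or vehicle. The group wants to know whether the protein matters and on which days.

I need to extend the calendar backward. Quick protein removal does not ensure that its influence has ended when the cells first sense induction. On the draft schedule, I could dose for nine days and still overlook a real requirement.

I will begin my main treatment on day −1 in pluripotency medium and continue throughout, with vehicle handled identically. Before inducing, I will verify target loss and check that OCT4 and NANOG have held up.

The question of days needs two series. One shifts the first dose across days 0–3 and always runs to the end. The other always begins on day −1 and shifts withdrawal across days 0–3, with protein recovery confirmed. If space runs short, I will retain vehicle, continuous dosing, the day 0 start, and withdrawals on days 0 and 3.

On days 6 and 9, I will compare jointly gated populations and dorsal transcripts against continuous dosing. Support for a one-day lead is limited to BRG1 in one setting, so these series must establish my own window. An independent knockdown will check specificity.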